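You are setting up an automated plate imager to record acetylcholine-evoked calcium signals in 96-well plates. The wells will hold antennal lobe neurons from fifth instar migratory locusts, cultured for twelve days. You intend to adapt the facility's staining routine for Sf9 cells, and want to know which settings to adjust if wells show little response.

Attend to the indicator before changing gain or agonist dose. A number of standard AM ester calcium dyes give little usable cytosolic signal in cultured migratory locust neurons. An Sf9 routine can therefore leave a well of responsive cells looking blank, and extra gain will not rescue a failed dye.

Replace the routine with Cal-520 AM loading, which is established for these neurons. Give the wells a 10-minute wash in L15 with 10 mM HEPES, pH 7.3. Follow with 8 µM Cal-520 AM in that medium, holding the plate at 30 °C for 90 minutes. Program a last addition of the ionophore calcimycin to every well, reaching 5 µM in calcium-containing medium.

If a well stays flat through calcimycin, draw no conclusion about acetylcholine. Check loading, cell health, reagent delivery and optics, because this result does not locate the fault.

If calcimycin alone produces a rise, the dye reports calcium, although small transients may go unseen. Score that well as showing no detectable acetylcholine response, and retain it in the analysis.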